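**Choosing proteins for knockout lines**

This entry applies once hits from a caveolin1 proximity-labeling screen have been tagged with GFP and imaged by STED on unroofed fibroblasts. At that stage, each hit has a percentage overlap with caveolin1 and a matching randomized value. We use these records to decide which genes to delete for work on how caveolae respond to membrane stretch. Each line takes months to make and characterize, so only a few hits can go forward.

1. **Do not rank weak hits by overlap.** Proteins on clathrin coats blur into adjacent caveolae and can score around 20%, as can real subset partners. Ranking could waste a knockout or discard a good hit.
2. **Reimage each with caveolin1 and clathrin on one coverslip.** Only the third color reveals the adjacency, which randomized and uniform membrane controls miss.
3. **Include cavin1 and dynamin2 samples.** They show what caveolar and clathrin-associated proteins, respectively, look like in our hands.
4. **Record two values per caveola.** Note whether signal exceeds background within about 75 nm of its center, and its distance from the nearest clathrin edge. Pooled overlap hides this relationship.
5. **Compare near and distant caveolae.** Borrowed signal should fade with distance. Divide at 100–150 nm, then shift this unvalidated threshold to test the shortlist's stability.
6. **Advance hits that follow caveolae away from clathrin and surpass chance and dynamin2.** Check the endogenous protein first, because tags can mislead. Hold hits seen only beside clathrin for correlative electron microscopy, since their location is unresolved.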